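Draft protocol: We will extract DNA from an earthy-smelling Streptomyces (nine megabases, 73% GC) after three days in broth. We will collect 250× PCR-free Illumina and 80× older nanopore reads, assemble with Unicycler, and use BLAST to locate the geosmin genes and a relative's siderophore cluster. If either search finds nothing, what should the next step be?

Comments: Insufficient sequencing is the obvious worry, but these depths are ample. More troubling is that the search examines only what an upstream step managed to collect. If that step disfavours a sequence, repeating it preserves the deficit. When plant transcripts are cloned, a primer can make the major form look rare in every replicate, until a different primer reveals it.

Here the library probably does the selecting, and Unicycler inherits the gaps in its short-read graph. At extreme GC, whole clusters can thus disappear and be recorded as missing from the strain. Other labs' experience is mixed, so add this check:

1. Assemble all the long reads alone with Canu, since high-GC assemblies can keep improving up to about 70×.
2. Polish with the short reads using Pilon.
3. Align this assembly to the hybrid by nucleotide sequence, because frameshifts can hide protein matches, and search both.
4. Map raw long reads to a genome carrying the missing genes. Record absence only when they agree with the long-read assembly, ideally with reads joining the flanks.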